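Can a reaction be trusted to do only its assigned job?

Crystallographers tether a peptide to the protein 14-3-3 and use an enzyme to phosphorylate it so that it binds. Sometimes the tether binds instead, backwards, probably because it also gained a phosphate. In a blurry map, it passes for the peptide.

Chemists heat certain sulfur-bearing biaryls with thiolate to remove two methyl groups. The molecule can instead expel a sulfur and close a ring. This product has the expected symmetry and no methyl signals, so NMR seems to confirm success. Both procedures can deliver an impostor bearing the expected signature.

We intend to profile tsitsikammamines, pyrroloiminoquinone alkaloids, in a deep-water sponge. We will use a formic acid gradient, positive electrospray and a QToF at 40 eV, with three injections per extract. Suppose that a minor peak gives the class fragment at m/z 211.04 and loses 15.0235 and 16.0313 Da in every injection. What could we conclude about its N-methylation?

The inference assumes that activation merely detaches existing groups. But a molecule given enough energy can also make new bonds and release newly assembled pieces.

| Step | Assumed action | Additional action |
|---|---|---|
| Enzyme | Modifies peptide | Probably modifies tether |
| Hot thiolate | Removes methyls | Closes a ring |
| Collisions | Detach substituents | Apparently rearrange core |

The comparison only raises suspicion. The particular fact is that methyl-free pyrroloiminoquinones can lose •CH₃ and CH₄, so this peak might be wrongly reported as methylated. Accurate mass exposes the chemist's missing sulfur, but here the lost formula is identical whatever its source.

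We could suggest a tsitsikammamine, but these losses leave N-methylation unassigned. Check mass bias on known compounds, then look for a precursor one CH₂ (14.0157 Da) above the unmethylated parent, with a fragment near m/z 159.05 replacing 145.03. If both shift, or an N-methyl reference spectrum matches, write "putative N-methyl". If both fit the parent, write "putatively unmethylated", despite the losses.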